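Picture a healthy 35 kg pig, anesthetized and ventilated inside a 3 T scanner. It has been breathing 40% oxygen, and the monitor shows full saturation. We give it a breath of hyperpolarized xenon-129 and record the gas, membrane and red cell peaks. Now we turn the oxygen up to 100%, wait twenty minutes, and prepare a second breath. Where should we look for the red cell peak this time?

In pigs, the red cell shift falls as oxygenation rises, apparently even after hemoglobin is saturated. So look about 2 ppm lower, near 207, with the membrane peak still near 197. Human blood shifts upward with saturation, and borrowing that curve would have you predict a plateau. Instead, draw arterial blood before each scan and fit shift against oxygen pressure, using pigs alone. Expect roughly 1 ppm less per 100 mmHg between these settings. The evidence is still slim, so return to 40% and see whether the gap between the peaks reopens.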